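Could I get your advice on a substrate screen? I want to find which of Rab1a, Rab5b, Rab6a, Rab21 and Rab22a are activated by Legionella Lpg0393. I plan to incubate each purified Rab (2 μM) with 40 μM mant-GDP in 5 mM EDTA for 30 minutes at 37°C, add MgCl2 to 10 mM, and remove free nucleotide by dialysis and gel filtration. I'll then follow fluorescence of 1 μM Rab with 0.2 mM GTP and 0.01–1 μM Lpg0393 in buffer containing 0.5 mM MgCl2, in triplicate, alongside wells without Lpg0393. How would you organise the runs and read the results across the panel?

Your signal depends on mant-GDP entering each Rab, staying through cleanup, and dimming on release. EDTA loosens the original nucleotide, the twenty-fold excess favours the label, and magnesium locks it in. In the assay, roughly 0.3 mM magnesium remains free, enough to stabilise binding, while the 200-fold GTP excess prevents appreciable rebinding.

One worry is that a Rab, say Rab1a or Rab6a, could load poorly or give little fluorescence change, making a flat trace look like specificity. That would require losing most of the signal. Both normally work with mant nucleotides, and although Rab6 exchanges slowly and can purify with GTP bound, warm EDTA addresses this. Partial loading would mainly reduce the amplitude and leave the rate interpretable. Failure is unlikely, and adding excess EDTA at the end of each run will confirm that releasable label was present.

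The more practical loss is protein. Starting at 2 μM, dialysis and gel filtration could easily leave you below 1 μM. Keep magnesium in those buffers, measure recovery, and concentrate if needed, or scale up Rab and label together.

I would run all five Rabs side by side, first with 0 and 1 μM Lpg0393, then titrate the responders at 0.01, 0.03, 0.1, 0.3 and 1 μM. Match the volume of enzyme buffer, record a baseline, and start exchange consistently. Fit exponential decays, using the EDTA endpoint to constrain slow traces, and plot the observed rate against Lpg0393 concentration. The initial slope estimates kcat/Km and the intercept gives intrinsic exchange. Rank the Rabs by slope, since their amplitudes and intrinsic rates will differ. A dose-dependent acceleration identifies a substrate in vitro, while a trace matching its enzyme-free control that then drops with EDTA is a credible negative up to 1 μM Lpg0393.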